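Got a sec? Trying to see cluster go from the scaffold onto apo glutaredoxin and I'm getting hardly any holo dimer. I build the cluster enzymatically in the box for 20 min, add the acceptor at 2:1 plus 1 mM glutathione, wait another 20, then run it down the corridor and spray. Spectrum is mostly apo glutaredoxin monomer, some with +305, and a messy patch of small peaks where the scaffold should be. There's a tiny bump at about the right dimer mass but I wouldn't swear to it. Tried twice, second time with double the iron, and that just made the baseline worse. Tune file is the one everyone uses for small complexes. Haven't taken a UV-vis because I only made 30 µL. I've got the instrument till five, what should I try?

My best bet is oxidation. The +305 is glutathione in a mixed disulfide, probably on the cysteine that should bind the cluster, so either air is getting in or your stocks are already oxidized. The messy scaffold also means you don't yet know that there is any cluster to transfer.

Start reducing the glutaredoxin now with 5 mM DTT for 30 minutes in the box, then desalt into degassed spray buffer. Make fresh glutathione and check its pH, since it is acidic. Go back to the original iron, as the extra is probably just making adducts and iron sulfide.

Meanwhile, build about 100 µL of scaffold alone. If you have been building in ammonium acetate, it inhibits bacterial IscS, so 20 minutes may give little cluster. Use 200 mM ammonium formate, pH 8.0, or build in Tris/NaCl, which is faster still. Spin desalt it into spray buffer in the box and spray some. Carry it in a gastight syringe, with the line flushed with anaerobic buffer, or in a loaded tip inside a sealed jar. Look for about +174 Da from [2Fe-2S]. That is your most useful test. If you get only apo or +32 steps, try 45 to 60 minutes of assembly with fresh ferrous iron, cysteine and DTT. Keep IscS near one per fifty scaffold, since more piles up sulfur adducts. A peak at +63 suggests zinc is blocking the site. A 2 µL NanoDrop reading, taken immediately, can show cluster absorbance at 400 to 460 nm if you have around 100 µM.

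If the scaffold is loaded, add the reduced acceptor at 2:1 with 0.5 to 1 mM glutathione, and sample at about 5, 20 and 60 minutes. The holo dimer should be near twice the monomer plus 790 Da, including two glutathiones. Use its odd charge states, which cannot overlap with monomer.

The shared tune could also be breaking the dimer, so halve the cone and collision voltages while spraying. If the bump grows relative to monomer, keep going gentler.

If you have nothing by about four, freeze sealed aliquots. Next time, chemically reconstitute the glutaredoxin, confirm it by UV-vis and tune on that, then follow transfer by visible CD if the dimer won't survive spraying.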